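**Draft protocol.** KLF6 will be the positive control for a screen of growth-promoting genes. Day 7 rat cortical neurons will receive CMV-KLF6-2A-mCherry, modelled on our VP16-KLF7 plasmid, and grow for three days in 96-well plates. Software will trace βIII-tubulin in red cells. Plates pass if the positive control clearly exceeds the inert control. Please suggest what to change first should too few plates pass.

**Comments.** The benchmark is translated together with its marker, in a layout validated only for a relative. One protein's tolerance of such a layout doesn't guarantee another's, and a weakened benchmark makes a sound assay look insensitive.

Although VP16-KLF7 works ahead of 2A-mCherry, KLF6 can lose something like two thirds of its effect there. That figure rests on limited evidence, and the cause is unknown. Your positive wells would sit close to the negative ones, and you might discard good plates or spend weeks retuning the software. Change the construct before anything else, so that KLF6 is untagged and the marker travels separately.

1. Clone wildtype KLF6, with its stop codon, into a CMV vector, and use EBFP in that backbone as the inert control.
2. Mix one part EGFP plasmid with four parts of either plasmid, at equal total DNA per well.
3. Stain a pilot plate to confirm elevated KLF6 in green neurons, and adjust the ratio if co-expression is poor.
4. Trace the green neurons, and set the pass threshold from these wells.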